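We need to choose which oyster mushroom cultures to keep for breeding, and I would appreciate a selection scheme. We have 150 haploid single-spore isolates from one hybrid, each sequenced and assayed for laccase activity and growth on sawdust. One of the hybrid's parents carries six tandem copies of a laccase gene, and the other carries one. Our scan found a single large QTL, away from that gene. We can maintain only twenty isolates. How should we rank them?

Most breeders would begin by ranking on marker effects, which would give the laccase region almost no weight. That could discard your best material. Tandem arrays can change size within one cross while their flanking markers remain parental, so isolates with identical local markers may carry very different doses. Keep everything until you have done the following.

1. Count copies in all 150 isolates, since the rest depends on it. Divide mean deduplicated depth over the repeat unit by that of single-copy flanks, ideally using DNA from the assayed cultures.

2. Graph the counts by parental haplotype. Divide the gap between class means by five, the parental gap, to get f. With linear dosage, marker tests need about 1/f² times as many isolates, so f = 0.5 means four times as many. Depth is a culture average, so also compare subcultures and inspect parental long reads spanning the array.

3. Cross-tabulate counts with the large QTL's alleles. Fill any gaps in phenotyping, and note combinations too rare to judge.

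4. For each assay separately, fit trait = a + b × copies + c × genotype + d × copies × genotype. With QTL alleles coded 0 and 1, a copy is worth b in one background and b + d in the other. Obtain both confidence intervals, and refit with copies as categories to look for a plateau.

5. Rerun this among isolates with the six-copy parent's haplotype. A persisting slope points to dosage over a linked variant.

6. Verify with otherwise identical subclones of differing count, including a single-copy one in the responsive background, and recount as you assay them.

If dosage matters, choose your twenty by this model's predictions and recheck their counts before mating. Ignore copies only if the tests exclude a worthwhile gain. I cannot tell you how often mushroom arrays change, and if yours match the parental counts, your scan already tested the average effect adequately.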